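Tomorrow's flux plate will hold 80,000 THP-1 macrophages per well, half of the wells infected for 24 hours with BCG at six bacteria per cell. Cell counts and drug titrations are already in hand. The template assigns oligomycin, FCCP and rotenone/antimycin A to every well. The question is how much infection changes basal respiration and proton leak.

Baseline oxygen consumption equals mitochondrial respiration plus background. After FCCP and then rotenone/antimycin A, heavily infected cells can show background plus a surge. Therefore, baseline minus final rate equals respiration minus the surge, which is negative whenever the trace finishes above baseline. Leak loses the same amount.

To exclude the surge, give six matched wells per condition vehicle in place of FCCP. Call their mean post-rotenone/antimycin A minimum NM. It follows that:

Basal respiration = last baseline − NM

Leak = oligomycin minimum − NM

The effect is sparsely documented, so check whether your FCCP wells actually finish above NM.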